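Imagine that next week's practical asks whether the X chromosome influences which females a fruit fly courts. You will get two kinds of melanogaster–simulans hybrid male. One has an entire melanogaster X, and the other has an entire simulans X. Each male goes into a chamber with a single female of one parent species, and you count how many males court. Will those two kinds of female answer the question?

They will. You would have reason to worry if you were adding just one piece of the melanogaster X to males with a simulans X. Such males can shift in preference while still refusing melanogaster females, and it can take F1 females to expose the change.

But look at what we are exchanging here: the entire chromosome. That effect shows up with pure-species females. So run both male types with both species on the same days, calculate the fraction courting each, and compare which species each type of male favors.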